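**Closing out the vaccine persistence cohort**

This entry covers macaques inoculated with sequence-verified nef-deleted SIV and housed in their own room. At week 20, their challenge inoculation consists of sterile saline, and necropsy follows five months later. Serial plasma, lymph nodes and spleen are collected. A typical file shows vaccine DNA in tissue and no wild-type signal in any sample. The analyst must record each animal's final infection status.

Most people would start by reading the strain-specific PCR, and that is correct for this cohort.

1. Confirm the inoculation record, because exposure determines what a negative means. After live challenge, virus may infect and then fall below detection. That situation calls for node T cell testing with challenge-only Nef peptides and staining for wild-type Nef. These animals received saline, so there was no challenge infection to conceal.

2. Check positive controls, extraction blanks and sample input, because failed reactions and contamination can mislead in any PCR run.

3. Read both strain assays across plasma and tissues. Tissue matters because vaccine virus can persist there while plasma is negative.

4. Repeat and sequence any unexpected wild-type signal, since it could reflect a sample mix-up or a change in the vaccine's deletion.

5. Record typical animals as "vaccine virus detected, wild-type virus not detected, mock challenged". No Nef assays are needed for this call. Make no claim about protection, because it was never tested.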